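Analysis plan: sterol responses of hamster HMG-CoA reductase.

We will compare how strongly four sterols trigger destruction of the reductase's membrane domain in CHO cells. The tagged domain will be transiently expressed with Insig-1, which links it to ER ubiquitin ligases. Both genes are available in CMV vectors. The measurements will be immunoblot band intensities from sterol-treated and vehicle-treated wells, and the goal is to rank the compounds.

Reductase expression will be fixed before anything is ranked. An oversupplied substrate may exceed endogenous degradation capacity, making active sterols look weak however much Insig-1 is present.

We will move the reductase to a weaker promoter, trying SFFV U3 and checking its strength in CHO cells. Starting with 50 to 500 ng per well in six-well plates, at constant total DNA, we will select the lowest dependable signal. CMV-driven Insig-1 will be titrated afterward, to a dose that preserves the untreated band.

The endpoint is fraction remaining = (treated reductase / untreated reductase) / (treated control / untreated control). The control is an unrelated protein sharing the reductase's tag and vector.

If reducing expression lowers this fraction, we will continue down to a plateau and rank there. A known responsive pairing, wild-type reductase with 25-hydroxycholesterol, will accompany any negative call, and a chase will confirm turnover.

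Support for switching promoters is qualitative and comes from a different system. We will therefore retain the CMV construct if it already lies on the plateau.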